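Dear student,

A hasty reader of whole-cell assays would call DLC1 inactive in blood vessel cells. In fact, it can shut down activation of the signalling protein Rho along the cell's underside, while active Rho elsewhere keeps the total high. A measurement that ignores location can miss a strong local effect. That brings me to your project.

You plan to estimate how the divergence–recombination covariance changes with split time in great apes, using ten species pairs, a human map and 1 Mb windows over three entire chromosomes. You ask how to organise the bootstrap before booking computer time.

Your statistic also ignores location, and resampling cannot recover what pooling conceals. Think of the interior as the cell's underside, and the fast-diverging, highly recombining ends as everything else. Here the surroundings can even overturn the signal, giving you a tight interval around a positive slope while the interior covariance is negative and falling with split time.

Other groups' findings are mixed, so check all three chromosomes first. Look for divergence turning upward at the ends, and compare each whole chromosome with its middle half, trying nearby cutoffs too. Then book time to bootstrap both versions. Draw the same genomic blocks for all ten pairs in each replicate, since pairs spanning one ancestral node are nearly duplicates, and give the interior slope its own interval.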